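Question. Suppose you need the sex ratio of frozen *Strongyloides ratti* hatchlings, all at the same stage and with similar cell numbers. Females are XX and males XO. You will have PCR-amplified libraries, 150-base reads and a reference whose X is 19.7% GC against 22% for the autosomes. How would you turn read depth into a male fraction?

Model answer. Large individuals could dominate a pool, but these hatchlings contribute similar amounts of DNA.

What matters more is that two different targets are compared as though equally detectable. Whichever is recovered less efficiently loses share. Likewise, a probe for one malaria species can miss parasites in tissue, possibly because their RNA is folded, making another species seem dominant.

Here, poor X recovery would masquerade as males. Pure females can show an X:autosome ratio around 0.68, probably because PCR underrepresents the AT-richer X, so the whole male signal could be false.

Since this isn't seen consistently across labs, first measure the ratio b in replicate libraries of known females, matching input, polymerase, cycles, platform and filters. Then convert the pool's ratio R using 2(1 − R/b). If b is 0.68, an R of 0.51 means half are male.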